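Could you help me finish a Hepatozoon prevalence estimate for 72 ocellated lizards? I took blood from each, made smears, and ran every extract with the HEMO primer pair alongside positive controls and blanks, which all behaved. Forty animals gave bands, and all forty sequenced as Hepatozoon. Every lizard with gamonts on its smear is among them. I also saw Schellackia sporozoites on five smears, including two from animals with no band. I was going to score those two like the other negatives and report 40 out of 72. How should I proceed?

One parasite can hide another in a sequenced PCR product when the primers amplify both and favor one. That happens with HepF300/HepR900, which can give a clean Schellackia trace from a lizard that also carries Hepatozoon. You screened every animal with the HEMO pair, which is specific to hemogregarines, so Schellackia is not competing for your primers. Your intended scoring is right, and you can finish in the ordinary way.

1. Record the forty sequence-confirmed animals as Hepatozoon-positive. This includes the three that also showed Schellackia, which you can list as co-infected.

2. Record the other 32 as "Hepatozoon not detected." The two with sporozoites belong here, because each already has a negative result from a suitable molecular test. They need no additional assay or special category.

3. Tabulate the smear findings against the PCR findings, accepting any verified positive. All your animals with gamonts were also positive by PCR, so the total stays at forty.

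4. Divide positives by animals tested. That gives 40/72, or about 56%. Add the usual binomial confidence interval to describe sampling uncertainty.

5. Describe the figure as detected prevalence, and state that it comes from conventional PCR on blood with the HEMO pair. Very light infections can fall below the detection limit of conventional PCR, so readers will need those details when comparing your figure with one based on qPCR or another tissue.

6. Report Schellackia separately as a microscopy finding in five of 72 lizards. Treat that count as a minimum, since these parasites are usually sparse in blood and your PCR was not looking for them.

You can write up the estimate with the data you already have.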